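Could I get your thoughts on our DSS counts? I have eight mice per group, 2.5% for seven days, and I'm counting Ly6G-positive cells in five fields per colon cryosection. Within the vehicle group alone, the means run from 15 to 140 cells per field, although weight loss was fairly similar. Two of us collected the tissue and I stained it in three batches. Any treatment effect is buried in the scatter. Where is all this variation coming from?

My best bet is sampling. DSS injury is patchy and usually worst in the mid to distal colon, and neutrophils crowd around ulcers. Five fields on one section can land on an ulcer or miss it entirely, which could explain your whole range, especially if the two of you took different segments. Distal colonocytes also express Ly6G, so counting every positive cell can make the result depend on the segment and how much epithelium survived. Staining batch is the next suspect, followed by real differences between mice or cages, since weight loss tracks local inflammation only loosely.

Before staining anything, plot the vehicle counts by collector, batch and cage. Then view the two highest and two lowest mice at low power, ideally beside an adjacent H&E. Mucosal folds in some samples and flat mucosa in others suggest proximal versus distal tissue. Rows of positive cells along the surface or crypts suggest colonocytes. Hot spots that your fields missed point to field selection, while faint Ly6G over obvious neutrophils points to staining. If batch and collector overlap, restain those four together and see whether the gap closes.

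For the existing blocks, cut three levels at least 200 µm apart and compare matching regions. Stain for neutrophil elastase and EpCAM and count elastase-positive, EpCAM-negative cells, or restrict Ly6G counts to lamina propria and submucosa. Scan whole sections and count blind in QuPath, reporting cells per mm of muscularis mucosae (oedema inflates area), with submucosa and percentage of ulcerated length recorded separately. Without a scanner, take 15 to 20 fields at fixed intervals from a random start. Stain in one run with one antibody mix, or balance the groups across runs with a section from the same inflamed block in each. Keep one value per mouse for statistics.

Next time, make Swiss rolls with the distal end at the centre, and have both collectors take mice from every group. Spread each treatment over several cages and record DSS intake.

If whole sections stained together still differ widely, the variation is probably biological, and eight mice may be too few for a modest effect. Analyse log-transformed densities, allowing for cage, and use that spread to size the next study. Faecal lipocalin-2, if you saved stool, gives a readout independent of where you cut.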